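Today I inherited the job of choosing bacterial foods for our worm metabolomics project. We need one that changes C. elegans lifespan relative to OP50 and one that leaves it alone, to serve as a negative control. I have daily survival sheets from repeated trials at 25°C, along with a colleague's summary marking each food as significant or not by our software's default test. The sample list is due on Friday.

If that default was logrank, my negative control could really extend lifespan by around 15%. Diets at 25°C mainly shift early deaths, and later deaths dilute the signal.

I will compare each food with OP50 by early-weighted Wilcoxon, `survdiff(Surv(day, dead) ~ food + strata(trial), rho = 1)`, correcting for multiple comparisons and reporting logrank alongside. This is post hoc, so I must say so and confirm it in a new trial.

A food qualifies as neutral only if the confidence interval for its Kaplan-Meier mean difference excludes effects we care about. No logrank p-value shows that.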